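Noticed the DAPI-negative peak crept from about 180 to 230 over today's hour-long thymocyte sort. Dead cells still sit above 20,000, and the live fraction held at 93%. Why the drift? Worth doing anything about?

That drift is harmless, and I wouldn't change anything for today's samples. Your negative peak is still nearly 90-fold below the dead cells, and a steady 93% live fraction gives no sign that the sample was deteriorating.

The cause is probably one of these, likeliest first:

- Live cells slowly take up DAPI. Intact membranes exclude it well but not perfectly, so the negative peak commonly edges up over an hour in the dye.
- The sample warmed up, which speeds that uptake. This is more likely if the tube came off ice into an unchilled holder.
- The instrument baseline shifted slightly. Fifty units is very little signal, and lasers or fluidics settling can account for it, particularly soon after startup.

If you're curious, plot DAPI against time in today's file, alongside scatter and another violet or UV channel, using whichever laser excites your DAPI. A smooth rise mainly in DAPI suggests uptake, while steps or parallel changes in unrelated channels suggest the instrument. For a direct test, hold back some cells next time and add DAPI a few minutes before the end of the sort. If they read near 180 while the original tube reads 230, it is time in the dye.

For future runs, just leave room in the live gate. A boundary in the empty valley, perhaps around 1,000 to 2,000 on your scale, will stop the creep from clipping good cells, especially the larger blasts with higher background. For sorts lasting several hours, keep the sample at 4°C and add DAPI to each aliquot shortly before loading it.

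I'd only look further if the live fraction began falling or a distinct shoulder grew between the peaks, particularly with reduced forward scatter, since that is how dying thymocytes tend to appear. Go ahead and use the cells as planned.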